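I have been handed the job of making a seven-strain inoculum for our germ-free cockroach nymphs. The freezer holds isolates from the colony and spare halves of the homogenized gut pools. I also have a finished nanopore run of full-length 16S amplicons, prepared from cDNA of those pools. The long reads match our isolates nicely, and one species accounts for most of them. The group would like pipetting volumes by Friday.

What I need is cell proportions, and cDNA reflects ribosomes. Longer reads improve the names, but rRNA per cell still varies with species and growth state. My top species could be inflated, or might not really be first. If I copy these percentages, even the right seven strains could leave the nymphs worse off than having no bacteria.

So I will bead-beat the spare homogenates and sequence 16S from their DNA. Each strain's share will be its mean DNA abundance divided by the sum for all seven. If that pushes the leader far above its surveyed range, I will add members. Once the strains are at equal viable density in nutrient-free buffer, each volume is simply share times total volume.

DNA has copy-number and dead-cell biases, and results differ between labs, so I must check this in cockroaches. I will compare survival and weight with natural-community and germ-free nymphs in replicate containers, then culture survivors' guts. If performance is poor, I will cut the leader first. Friday's volumes will have to wait.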